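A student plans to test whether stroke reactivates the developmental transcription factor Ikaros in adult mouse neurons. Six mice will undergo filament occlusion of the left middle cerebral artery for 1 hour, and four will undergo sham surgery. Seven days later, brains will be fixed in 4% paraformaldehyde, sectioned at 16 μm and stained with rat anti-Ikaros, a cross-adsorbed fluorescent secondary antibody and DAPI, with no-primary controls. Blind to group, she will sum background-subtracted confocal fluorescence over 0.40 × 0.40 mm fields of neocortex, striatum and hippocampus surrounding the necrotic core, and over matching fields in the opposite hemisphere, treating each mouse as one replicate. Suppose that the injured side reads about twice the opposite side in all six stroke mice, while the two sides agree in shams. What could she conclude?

Summing fluorescence over a field works well when the compared tissues contain much the same cells, so that more signal means more protein per cell. Healthy brain meets that condition, but the border of a seven-day infarct does not. Neurons have been lost, microglia have multiplied and gathered, and macrophages and some lymphocytes have arrived from the blood.

That matters especially for Ikaros, because it is a normal nuclear protein of blood-lineage cells, including microglia. T cells would contribute, but microglia and macrophages should far outnumber them. If these cells supply most of the baseline signal, roughly doubling their density would double the reading without any change in neurons, and increases of several fold are ordinary beside an infarct at this stage. Neither the shams nor the opposite hemisphere has comparable inflammation, and DAPI cannot reliably tell her which cells are neurons.

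Injured tissue also contains autofluorescent debris and leaked mouse IgG that an anti-rat secondary might bind. This is a smaller worry, provided the secondary is adsorbed against mouse and the no-primary controls include injured sections. However, those controls cannot flag real Ikaros staining in the wrong cell type.

She could conclude that total Ikaros immunoreactivity is about doubled around the infarct, but not that neurons have reactivated it. The likeliest explanation is the accumulation of microglia and macrophages. To answer her question, she should co-stain for NeuN and for Iba1 or CD45, then measure Ikaros within individual nuclei in confocal stacks, taking care over microglia pressed against neuronal cell bodies. Increased Ikaros in NeuN-positive nuclei of cells lacking the immune markers, compared with the opposite side and shams, would support reactivation.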